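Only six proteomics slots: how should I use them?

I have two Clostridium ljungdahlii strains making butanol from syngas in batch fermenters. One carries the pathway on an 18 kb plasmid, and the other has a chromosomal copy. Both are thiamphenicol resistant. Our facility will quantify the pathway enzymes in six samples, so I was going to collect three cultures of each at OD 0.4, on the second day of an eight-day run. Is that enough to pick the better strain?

Triplicates are fine, but move the harvest to the start of stationary phase. Your strains could look identical on day two and differ substantially once growth ends. Plasmid expression can fade even with thiamphenicol present, because selection demands resistance and does not guarantee butanol enzymes. That fading could be the very difference you need to see.

First record OD, pH and butanol through a pilot run. Then sample each strain when it reaches its own plateau, with gas still flowing and before OD drops. Give both the same antibiotic dose and pH control. Ask the facility for nanograms of each enzyme per microgram of soluble protein, measured against peptide standards, and total these for each operon and the whole pathway.

Six late samples won't tell you whether a weak strain started weak. If you get six more slots, add early exponential samples and divide late by early. A ratio well below one means fading.

Support for this timing is thin and correlative, so trust final butanol titers if they disagree. Check a weak plasmid strain for loss or deletions.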